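Finding no rescued newborns, you might decide that rat stem cells cannot build kidneys in kidney-deficient mice. They can, but embryos with enough rat cells to do so die well before birth, probably of heart defects.

You might likewise dismiss a gene that scores poorly after several days in a stem cell differentiation screen. Yet the strongest genes act within a day, and their cells are then outgrown. Both endpoints come after the positives have been removed.

**Exercise**

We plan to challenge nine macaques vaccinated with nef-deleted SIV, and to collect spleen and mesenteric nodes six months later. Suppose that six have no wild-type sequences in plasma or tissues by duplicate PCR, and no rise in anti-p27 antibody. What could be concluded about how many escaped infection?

**Solution**

This endpoint also follows a long period of attrition. Cells infected by challenge virus correspond to the lost embryos and the outgrown stem cells, since immunity may have eliminated them. Six could therefore be an overestimate.

The other experiments can simply harvest earlier. A late necropsy must rely on traces that can persist despite negative PCR, and the protein missing from the vaccine supplies them. Test node T cells against Nef peptides unique to the challenge virus, and stain spleen for wild-type Nef, with vaccine-only controls for both. Report animals with reproducible traces alone as "probable controlled or cleared infection", apart from overt cases. Label those negative in every assay "no evidence of infection", because the assays' sensitivity is unknown.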